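The sensor GCaMP6f binds calcium inside engineered heart tissue throughout weeks of culture. It slightly weakens healthy tissue but strengthens tissue with a mutation in the calcium regulator phospholamban, probably by easing calcium-driven stress. The disease therefore looks milder than it is. A reporter that binds its target is also a treatment, even when every sample receives it.

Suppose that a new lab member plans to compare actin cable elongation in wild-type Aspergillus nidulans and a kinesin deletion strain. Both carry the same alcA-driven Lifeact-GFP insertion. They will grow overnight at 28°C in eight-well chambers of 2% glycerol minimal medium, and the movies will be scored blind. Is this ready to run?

Here Lifeact is the sensor and actin its target, so the wild type is treated too. Even the moderate expression on glycerol slows cables about sixfold, despite normal colony size, and a mutant difference could be obscured. Heart force can be measured without a sensor, but cables need a label, so lower the dose before starting.

1. Grow and image both strains in minimal medium with 2% threonine plus 0.01% glucose. This gives less Lifeact than glycerol and largely restores dynamics.
2. Measure the glucose carefully. At 0.1% the signal nearly vanishes, and with none the tips swell.
3. Try nearby concentrations, and adopt the dimmest with trackable cables.
4. Confirm that wild-type cables elongate at roughly 0.4–0.6 µm/s. If they are nearer 0.1 µm/s, add slightly more glucose.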